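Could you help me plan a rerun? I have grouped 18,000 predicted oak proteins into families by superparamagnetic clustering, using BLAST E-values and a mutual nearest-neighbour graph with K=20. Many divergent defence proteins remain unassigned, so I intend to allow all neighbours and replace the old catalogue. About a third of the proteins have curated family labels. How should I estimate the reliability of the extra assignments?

Keep the old catalogue. A much larger K also adds edges to established families, so most added errors can come from proteins you had already clustered, even while the newcomers are mostly right.

First, score the labelled proteins in three groups: shared by both runs, gained and lost. The error change equals the change among shared, plus errors among gained, minus former errors among lost. The gained group answers your question. Evidence on how errors divide is limited, so measure this in oak.

Then build the larger catalogue in stages. Cluster at K=2, scanning temperature until everything melts. Take the leaves, meaning clusters that melt without splitting into two or more subclusters of at least three members. Freeze their assignments and replace each leaf with the member having the smallest summed distance to the others. Cluster these representatives with all unassigned proteins at K=6, then repeat at 20, 64 and all neighbours, scoring representatives by their earliest assignment.

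Compare coverage and error with your fixed-K runs, and stop when additions become too unreliable. Inspect the early clusters too, because freezing preserves their mistakes.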